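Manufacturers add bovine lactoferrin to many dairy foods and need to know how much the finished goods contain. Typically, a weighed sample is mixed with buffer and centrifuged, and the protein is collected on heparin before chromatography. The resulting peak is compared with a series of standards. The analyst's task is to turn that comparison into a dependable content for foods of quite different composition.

Calibration accounts only for protein that reaches the detector. Some lactoferrin may remain with the food, while calcium can prevent some from binding to heparin. Each product therefore needs a recovery check: add a known amount before extraction, subtract the unspiked result, and express the difference as a percentage of the addition.

Two extractions in warm 0.2 M phosphate at pH 8 are a sensible start and often sufficient. Partially hydrolysed formula is less predictable. Depending on the laboratory, losses may be slight or around half, and the cause has not been tested.

When recovery is below roughly 90%, use phosphate at pH 6.0 with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Capture survives this urea concentration. Screening the additives singly can miss their joint effect, and leaving the pH at 8 weakens it. Even with this buffer, two or three extractions are worth considering below 100 mg/100 g. These properties are not widely confirmed, so analysts should verify them with spikes spanning their product's expected content.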